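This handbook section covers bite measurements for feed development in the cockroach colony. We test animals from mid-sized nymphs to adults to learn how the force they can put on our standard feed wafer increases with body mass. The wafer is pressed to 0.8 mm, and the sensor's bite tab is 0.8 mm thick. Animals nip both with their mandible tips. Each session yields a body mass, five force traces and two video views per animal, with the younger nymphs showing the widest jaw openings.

1. Confirm that tab and wafer thickness still match, because this decides the analysis. Estimating peak force from a fixed tab would require finding the optimal opening angle for each size class, as it can shift with growth. Here we want force on the wafer, and the tab already reproduces the gape it demands.

2. Reject bites that slip or miss the mandible tips, since they do not represent feeding contact.

3. Apply the calibration for the loaded position and divide by the cosine of the angle between bite and sensing axis. The sensor registers only the component along that axis.

4. Retain each animal's highest value, because weaker bites often reflect lower effort.

5. Leave the values unadjusted for opening angle. Any force lost to an awkward gape is also lost at the feeder.

6. Regress log force on log mass, check the residuals, and report the slope and confidence interval. Label the result as force at 0.8 mm, because a different wafer thickness would need new measurements.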